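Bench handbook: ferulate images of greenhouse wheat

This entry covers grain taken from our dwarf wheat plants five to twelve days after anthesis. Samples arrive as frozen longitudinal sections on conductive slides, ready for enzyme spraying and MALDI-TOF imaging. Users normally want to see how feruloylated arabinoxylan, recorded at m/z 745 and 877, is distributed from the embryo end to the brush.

Grain this young carries heavily acetylated arabinoxylan. After xylanase alone, M+2 isotopes from acetylated fragments at 743 and 875 hide the weak ferulate peaks.

1. Spray acetylxylan esterase together with GH11 xylanase, because removing the acetyls removes the overlap. Alkali would strip ferulate as well.
2. Test each esterase batch on a feruloylated standard, since ferulate must survive.
3. Add more esterase until the 42 Da ladders disappear, because leftovers still interfere.
4. Trust 745 and 877 once 743 and 875 are gone, as their isotopes go with them.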